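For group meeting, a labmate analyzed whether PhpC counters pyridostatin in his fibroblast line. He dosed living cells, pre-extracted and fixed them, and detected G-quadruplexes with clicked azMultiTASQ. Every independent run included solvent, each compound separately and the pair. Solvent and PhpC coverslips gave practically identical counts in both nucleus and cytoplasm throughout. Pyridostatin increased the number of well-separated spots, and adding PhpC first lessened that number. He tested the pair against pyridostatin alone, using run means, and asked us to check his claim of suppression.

His analysis is appropriate. The thing to check with this protocol is whether PhpC alone adds foci, as it can, especially in the cytoplasm. When that happens, doubly treated cells start from a higher level, and comparing them with ligand-treated cells can miss real suppression. His coverslips settle the matter, because PhpC matched solvent in both compartments in every run. Dividing each group by its own background would divide both by the same number and leave his answer unchanged.

He can therefore keep the direct comparison. For the figure, he should divide the mean count with both compounds by the mean with pyridostatin within each run, keeping the compartments separate. He should test the logarithms against zero and give a confidence interval. Plotting all four groups will let readers see the matching controls and the ligand response.

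The spots are well separated, so saturation is unlikely. Ratios reliably below one support his claim and are consistent with the induced foci depending on G-quadruplex folding.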